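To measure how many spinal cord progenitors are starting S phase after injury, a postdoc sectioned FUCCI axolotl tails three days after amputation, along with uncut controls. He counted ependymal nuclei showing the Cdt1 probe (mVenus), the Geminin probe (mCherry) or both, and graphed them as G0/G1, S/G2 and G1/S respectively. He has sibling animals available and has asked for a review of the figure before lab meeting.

The bar marked G1/S should read "G1/S or G2/M." This reporter shows both colors a second time, from late G2 through mitosis, so the bar may include cells preparing to divide. Their share could differ between cut and uncut tails, which would distort the comparison.

He should repeat the experiment in the siblings with EdU present up to fixation. The exposure must exceed G2 plus M, roughly 9 hours in spinal cord, without letting labeled daughters reach G1/S. A brief pulse would fail because neither group is detectably replicating.

After setting aside mitoses by chromatin shape, he should score unlabeled double-positive nuclei as G1/S and labeled ones as G2/M. The corrected value is the double-positive fraction times its unlabeled share, calculated separately for each condition.

Mitoses and most mCherry-only nuclei should carry EdU. He should extend the exposure if mitoses lack it, and cut it back if many mVenus-only nuclei have it. Since reports from other groups are mixed, he should also verify the second window by tracking live cells through a cycle.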